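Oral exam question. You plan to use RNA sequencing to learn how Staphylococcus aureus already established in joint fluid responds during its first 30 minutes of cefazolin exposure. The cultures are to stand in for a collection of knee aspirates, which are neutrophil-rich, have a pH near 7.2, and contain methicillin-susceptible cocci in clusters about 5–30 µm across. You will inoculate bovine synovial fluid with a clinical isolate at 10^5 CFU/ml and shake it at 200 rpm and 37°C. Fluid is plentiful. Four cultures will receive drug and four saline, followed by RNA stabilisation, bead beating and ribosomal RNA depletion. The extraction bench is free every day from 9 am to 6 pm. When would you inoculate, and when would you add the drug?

The aspirates give me a target: cocci in clusters of 5–30 µm, at about pH 7.2. I need enough time for the bacteria to adjust to joint fluid, but the cultures should still resemble those samples when the drug arrives.

The word "established" makes an overnight incubation tempting, and that would give plenty of RNA. However, S. aureus binds fibrinogen and other components of synovial fluid, and shaking brings growing clusters together. I wouldn't trust 200 rpm to keep them apart. By morning I could have millimetre-scale clumps with starved interiors. Since cefazolin acts on cells building wall, that could substantially mute the response.

Dosing within the first hour has the opposite problem. Small clusters might already exist, but their transcription would still reflect transfer from the starter culture. Around five hours should allow a lag and several doublings in the fluid, with a better chance of keeping clusters microscopic, although results differ between labs on how quickly visible clumps form.

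Would that leave enough RNA? From 10^5 CFU/ml, I would expect roughly 10^6 to 10^7 cells per ml. Fluid is plentiful, so I can use around 100 ml per culture and a low-input library preparation. Yield therefore gives me no reason to wait overnight.

The missing neutrophils limit how far I can generalise, but a longer incubation won't supply them. Continued growth during exposure is covered by the matched saline cultures. The pH matters more, because shaken synovial fluid can lose carbon dioxide and turn alkaline.

I would inoculate at 9 am, add cefazolin or saline at 2 pm the same day, and stabilise at 2:30 pm, leaving time to extract before six. My two precautions would be to hold the pH near 7.2 with buffer and to examine one pilot culture microscopically through those five hours, bringing dosing forward if clusters outgrow the clinical range. I am fairly confident that same-day cultures will match the aspirates better than overnight ones, though less sure of the exact hour for this isolate.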